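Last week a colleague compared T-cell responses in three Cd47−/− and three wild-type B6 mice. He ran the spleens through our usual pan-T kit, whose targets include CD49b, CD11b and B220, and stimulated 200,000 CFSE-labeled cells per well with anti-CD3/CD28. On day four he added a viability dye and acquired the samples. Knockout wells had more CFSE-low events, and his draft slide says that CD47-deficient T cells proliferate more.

The slide is premature, because nothing identifies the dividing cells. Immature NK cells carry none of those three targets and slip through the kit. Knockout spleens contribute more of them, and knockout NK cells also divide more in stimulated wells. He should rerun both genotypes with CD3, CD4, CD8 and NK1.1 staining before labeling and on day four, plate 200,000 divided by the CD3+ fraction, and score CFSE only in CD4+ and CD8+ cells lacking NK1.1. How much NK cells explain is unknown, so any remaining difference needs confirming with sorted T cells.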